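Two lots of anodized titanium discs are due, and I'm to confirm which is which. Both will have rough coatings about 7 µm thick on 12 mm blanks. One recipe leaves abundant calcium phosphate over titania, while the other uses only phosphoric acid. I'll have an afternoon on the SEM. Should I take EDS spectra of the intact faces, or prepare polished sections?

These are bumpy, stratified specimens, and signals gathered from above such objects can misstate the proportions of what is in them. For anodized calcium phosphate, Ca/P can come out as much as about 0.5 higher than in section, perhaps through phosphorus X-ray absorption or calcium-rich deposits. That could change the winner if I were ranking recipes against 1.67.

To mislead me, though, the distortion needs a decision that rests on the ratio's value. Mine rests on whether calcium is there at all. Phosphoric acid supplies none, and topography can't create a strong calcium peak. My calcium-bearing lot may well read high and still be unmistakable.

I'll use the intact faces. I'll take spectra at 12 kV from a few fields on several discs of each lot, and label the lots by the calcium peak near 3.7 keV.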